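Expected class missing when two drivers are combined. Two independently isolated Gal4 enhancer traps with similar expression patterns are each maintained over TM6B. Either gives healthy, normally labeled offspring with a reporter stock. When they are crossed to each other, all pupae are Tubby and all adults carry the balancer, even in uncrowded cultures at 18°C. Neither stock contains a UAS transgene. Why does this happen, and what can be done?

The two insertions probably disrupt the same essential gene. Similar patterns suggest that they trapped the same locus, so offspring inheriting both lack a working copy and die before pupation. The reporter stock supplies a normal copy.

A shared background lethal is the next possibility, especially if both came from one screen. Toxicity from doubled Gal4 is unlikely at 18°C.

Look up or map both insertion sites by inverse PCR, then cross each line to a deficiency or lethal allele of the candidate gene. Nearby insertions that both fail to complement support the first explanation. If the sites are unrelated, outcross through unbalanced females for about five generations and retry.

For stronger expression, use one driver with two UAS copies or at 29°C. If you need both patterns, replace one with a driver inserted elsewhere.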